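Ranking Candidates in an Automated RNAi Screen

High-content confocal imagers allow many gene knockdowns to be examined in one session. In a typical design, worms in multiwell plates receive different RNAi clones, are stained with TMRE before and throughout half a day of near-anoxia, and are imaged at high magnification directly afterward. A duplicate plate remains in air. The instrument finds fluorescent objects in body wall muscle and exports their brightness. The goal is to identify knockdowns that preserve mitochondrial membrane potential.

Object brightness mixes two signals in this design. TMRE accumulates in polarized mitochondria, but it also labels the protein aggregates that form within mitochondria during hypoxia, even in a wild-type background. Automatic thresholds preferentially select these intense puncta. A knockdown that increases aggregation may therefore rank as protective, while one that reduces it may appear harmful.

The pipeline should produce separate scores for intensity and puncta. After background subtraction, define an inclusive mitochondrial mask in each focused plane. Add a spot detector based on size, roundness and local contrast, calibrate it on images annotated blind, and hold it constant across plates. Grow the detected spots by roughly one optical resolution width and subtract them from the mask. The potential score is each animal's median residual intensity, normalized to its same-day air controls. Record spot counts and the excluded share of area beside it.

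This correction still needs local validation. Compare rankings before and after exclusion, verify that an uncoupler abolishes the residual signal, and use an aggregate reporter to check that polarized fragments are not being discarded.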